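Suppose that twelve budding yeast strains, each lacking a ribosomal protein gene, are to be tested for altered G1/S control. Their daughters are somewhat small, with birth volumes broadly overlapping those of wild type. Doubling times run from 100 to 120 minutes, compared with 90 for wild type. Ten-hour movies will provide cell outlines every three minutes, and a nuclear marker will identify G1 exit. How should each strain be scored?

The familiar worry is that small newborns normally wait longer, but the overlapping sizes let us compare daughters born alike.

Less obviously, the groups differ in another trait, which some candidate scores would absorb. A score with an extra ingredient singles out groups for having more or less of it. In visual search, for example, distractible people seem especially good at learning to ignore a location, partly because they have more distraction to suppress.

Here the ingredient is growth rate, and the score that absorbs it is log volume gain. A 40-minute G1 yields about 0.31 in wild type, but only 0.23 in the slowest mutant, which would seem to lack an inhibitor. If that mutant were delayed to 52 minutes, it would yield 0.30 and look normal.

The score should therefore be G1 duration. Empirically, this is nearly independent of growth rate in size-matched wild-type daughters doubling in 86–124 minutes, and we assume that genetic slowing acts like nutritional slowing. Take at least 100 daughters per strain, born no later than 100 minutes before the movie ends. Cut the overlap of the central 80% of birth sizes into ten equal-width bins, and average the mutant-minus-wild-type differences in median duration. Beyond the spread of wild-type replicates, a positive score suggests a gene that promotes G1/S, and a negative score one that restrains it.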